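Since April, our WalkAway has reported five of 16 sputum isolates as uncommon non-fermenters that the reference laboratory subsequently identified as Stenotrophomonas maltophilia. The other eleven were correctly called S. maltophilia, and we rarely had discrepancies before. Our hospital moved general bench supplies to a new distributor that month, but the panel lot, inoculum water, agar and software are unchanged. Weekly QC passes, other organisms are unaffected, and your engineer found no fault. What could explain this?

My best bet is that your oxidase reagent changed with the distributor. Oxidase is done at the bench and entered separately, but it contributes to the biotype number for non-fermenters. S. maltophilia is conventionally oxidase negative, yet some strains read positive with one product and negative with another. That could misdirect a minority of isolates while clearly positive and negative QC strains still pass.

I would consider these causes, in order:

1. The new oxidase product reacts differently, perhaps because it is more sensitive. Tetramethyl formulations are more sensitive than dimethyl ones, and swabs, strips and droppers can differ. If so, return to the previous product or verify an alternative using these isolates.
2. The technique no longer suits the product. Check the insert's reading window, often 10 to 30 seconds, and use a timer. Discard discoloured reagent and use plastic loops or wooden sticks, since nichrome can give false positives.
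3. New swabs, loops or tubes have altered the inoculum. This is less likely with other organisms unaffected, but check the suspension density and purity plates.

The quickest check is to pull the oxidase entries for all 16 isolates. Positives for the five and negatives for the eleven would all but settle it. Recalculate those five identifications with oxidase negative, outside the patient record, and see whether S. maltophilia returns at 85% probability or more. Then compare the old and new products side by side on the same overnight blood agar growth, with P. aeruginosa ATCC 27853 and E. coli ATCC 25922 as controls.

If oxidase was negative throughout, repeat the five from single colonies, since sputum isolates can be mixed, and send persistent discrepancies to technical support with their biotype numbers.

Meanwhile, check oxidase-positive non-fermenters with another manufacturer's product, since repeating with the same one cannot reveal its bias. Record both readings and enter the one from the better-verified product. Keep positives that both confirm, as some strains really are positive. Confirm uncommon non-fermenters by MALDI-TOF or referral, and review similar calls from all specimen types since April. Check the susceptibility reports too, because the wrong name can mean the wrong breakpoints and missed intrinsic carbapenem resistance. Keep one discrepant isolate for checking future reagents.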